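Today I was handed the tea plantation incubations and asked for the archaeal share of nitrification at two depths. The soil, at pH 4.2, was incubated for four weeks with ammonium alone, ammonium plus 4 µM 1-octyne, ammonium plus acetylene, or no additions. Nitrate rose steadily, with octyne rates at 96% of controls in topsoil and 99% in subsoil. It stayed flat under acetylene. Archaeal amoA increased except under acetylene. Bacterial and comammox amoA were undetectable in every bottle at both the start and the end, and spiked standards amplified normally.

Bacterial amoA is undetectable throughout, even after four weeks with ammonium and no inhibitor. The spikes amplified, so I cannot blame soil extracts for suppressing the PCR.

That matters because octyne misleads when ammonia-oxidizing bacteria are present and keep working through the dose, as they can in sediment. Their nitrate gets credited to archaea, and uneven inhibition can pass for a depth trend. Ignoring growth, the octyne-to-control ratio is R = a + f(1 − a), with a the archaeal share and f the fraction of bacterial activity left. Here I have no detectable bacterial population to supply the second term, and none emerged during incubation. Comammox, which ordinary primers would miss, were assayed too. I can read the octyne rate as archaeal in the usual way.

My calculation will go as follows.

1. I will fit nitrate against time for each bottle and express the slope per gram of dry soil. Ammonium loss would understate the rate, because soil releases ammonium as it incubates.

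2. I will subtract the acetylene slope, essentially zero, from the control and octyne slopes at each depth.

3. I will take the corrected octyne rate as archaeal, and the control rate minus the octyne rate as bacterial.

4. I will divide the archaeal rate by the corrected control rate and carry the replicate uncertainty through. That gives about 96% and 99%, and I will only interpret the small remainders if they exceed the scatter.

5. I will compare the controls with the unamended bottles to see how much the added ammonium changed the rate.

The archaeal counts agree with this reading, since growth stopped when acetylene stopped nitrification. A dose series or a fitted growth model would add nothing to this decision. I will report that archaea account for essentially all measured ammonia oxidation at both depths under these conditions, and I will include the qPCR detection limits.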